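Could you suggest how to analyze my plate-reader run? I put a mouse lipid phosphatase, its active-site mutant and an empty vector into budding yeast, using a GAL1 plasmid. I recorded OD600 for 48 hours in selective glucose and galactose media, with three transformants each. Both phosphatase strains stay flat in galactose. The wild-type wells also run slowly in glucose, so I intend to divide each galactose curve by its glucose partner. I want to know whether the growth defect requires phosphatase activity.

Analyze the glucose curves as an experiment in their own right. GAL1 leaks under repression, and a trace of enzyme can turn over a lot of lipid. Full induction may let even a barely active mutant stop growth. Dividing by glucose would treat your most useful signal as an inoculum error.

1. Check that the wells began at matched densities from fresh glucose precultures.
2. Subtract blanks and fit the slope of ln(OD600) against time during exponential growth.
3. Divide each slope by the vector's slope in the same medium.
4. Compare wild type with mutant in glucose. If wild type is consistently slow across transformants while the mutant's ratio is near one, the data support a requirement for catalysis.

The flat galactose curves cannot overturn that reading, because two arrested cultures look alike however much their enzymes differ.

Confirm mutant protein by blotting after brief induction. Residual activity is only a proposed explanation, and the abundant protein could itself be harmful. If a second active-site substitution restores galactose growth without lowering protein levels, leftover catalysis is the likely cause.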